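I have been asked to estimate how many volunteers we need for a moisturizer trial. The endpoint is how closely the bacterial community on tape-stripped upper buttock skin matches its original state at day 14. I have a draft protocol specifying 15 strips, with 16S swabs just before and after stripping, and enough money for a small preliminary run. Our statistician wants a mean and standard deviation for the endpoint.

My sample size will only be as good as the baseline behind that distance. After about 15 strips, bacterial DNA here falls below detection, so I could end up powering a trial on variation in contaminants. The surface swab alone will not do either, since day 14 communities tend to resemble deeper layers.

I will therefore collect the deep baseline at about 10 strips and reserve 15 for wounding. Because labs have not all seen the same pattern, I will first compare 0, 5, 10 and 15 strips with blanks by qPCR and adopt the last dependable depth.

In the preliminary run, one buttock will supply separate 0-, 5- and 10-strip patches, each swabbed once. Across from them, I will prepare a wound for every treatment and follow-up, leaving each unswabbed until its visit.

Next I will compute weighted UniFrac to each person's own surface and deep samples. The statistician gets both sets of means and standard deviations, including those of the paired differences between moisturized and untreated wounds.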